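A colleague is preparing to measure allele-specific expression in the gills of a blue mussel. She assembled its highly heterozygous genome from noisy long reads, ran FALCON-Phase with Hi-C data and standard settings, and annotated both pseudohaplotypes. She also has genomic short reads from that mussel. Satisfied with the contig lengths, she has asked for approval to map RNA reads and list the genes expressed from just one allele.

**Review:** The reference needs checking first. Standard placement removes unaligned haplotig ends, so an expressed allele may have been deleted from it, distorting her counts. She should compare missing heterozygous read k-mers in the input and the combined phases. If they have grown appreciably, she should rephase after editing placement to retain every placed haplotig from zero to its full length, at its aligned location, and then recheck. Allelic differences should come from unzip-style haplotigs aligned to phased primaries. Wherever a haplotig is lacking, her pseudohaplotypes merely contain the same primary sequence twice.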